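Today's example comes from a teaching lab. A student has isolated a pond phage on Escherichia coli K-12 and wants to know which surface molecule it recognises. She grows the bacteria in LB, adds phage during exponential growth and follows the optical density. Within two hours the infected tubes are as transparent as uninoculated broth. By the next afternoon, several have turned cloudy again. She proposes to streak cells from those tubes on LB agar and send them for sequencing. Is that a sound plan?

Yes, it is. Medium becomes a problem when sensitive cells display so little receptor that they survive and swamp the mutants. You would then see weak killing and look for better conditions. But her tubes went transparent, so LB already provides strong selection. She should keep it throughout, streak survivors from independent cultures three times, confirm resistance and sequence them beside the parent. Adsorption and complementation tests then verify the receptor. Reports on medium effects are mixed, so judge each new phage by its own killing curve, as we just did.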